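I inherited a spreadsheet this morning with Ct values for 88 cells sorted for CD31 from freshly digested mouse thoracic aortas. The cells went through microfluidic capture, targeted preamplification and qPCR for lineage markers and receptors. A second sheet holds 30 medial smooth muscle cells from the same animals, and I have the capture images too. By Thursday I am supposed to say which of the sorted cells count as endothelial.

These cells came out of a wall dominated by smooth muscle, and preamplification makes even traces of RNA detectable. Every real endothelial cell could therefore show a little Myh11. If I demand its absence, I may have nothing left, so I need to compare amounts.

I'll take imaged singlets expressing Gapdh and Hprt, check that the assays span introns, and plot Myh11 Ct for both sheets together. If the candidates are broadly but weakly positive, I'll put a cutoff midway between the two medians, provided it lands in a clear gap. Cdh5-positive cells with a later Ct or no signal stay, and overlapping cells get flagged.

I also want independent evidence. My keepers should generally express Gpr116 and Eltd1, with little or no Lgr6 or Mrgprf. Both pairs running high would suggest a doublet. Ptprc can remain a yes-or-no exclusion if it is rare.

Evidence for this background is thin and its source is unsettled, so I'll trust my own plot, count losses per marker, and try cutoffs two cycles either way.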